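Colony counting is meant to reveal how many cells survive a treatment. With yeast unable to make trehalose, however, the saline used for dilution kills some too, probably osmotically. Unless that loss is equal across groups, the treatment's apparent effect shifts.

Pipette recordings are meant to reveal natural firing, yet making the seal excites some nearby cultured neurons for minutes. An early and a late recording can differ with no treatment at all. Both methods disturb what they measure.

**Exercise**

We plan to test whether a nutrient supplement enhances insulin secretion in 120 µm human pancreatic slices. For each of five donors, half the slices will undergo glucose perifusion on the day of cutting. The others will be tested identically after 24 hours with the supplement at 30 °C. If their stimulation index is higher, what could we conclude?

**Solution**

The groups lie at different distances in time from a disruptive step. Because cells react to preparation, unequal exposure to that reaction can imitate a treatment effect. Cutting, like the saline, lowers the reading, and, as with the seal, its influence fades. The supplement could therefore receive credit for ordinary recovery.

Freshly cut slices have a temporarily reduced glucose response, probably from stress. Unlike the neurons, they don't appear to recover within minutes, or even over a few hours of washout. Rest all slices for about 24 hours on gas-permeable dishes at 30 °C, renewing the medium every 8–12 hours. Only then measure baseline, and start supplement and vehicle groups side by side.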